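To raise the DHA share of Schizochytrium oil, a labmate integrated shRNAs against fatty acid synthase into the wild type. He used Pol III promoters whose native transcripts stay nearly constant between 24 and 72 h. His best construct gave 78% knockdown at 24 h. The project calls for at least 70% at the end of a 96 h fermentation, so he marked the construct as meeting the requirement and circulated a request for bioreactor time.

Treating a steady promoter as a guarantee of steady knockdown is common practice, but it overestimates late silencing in Schizochytrium. Repression erodes during the fermentation anyway, possibly because this host has no RNA-dependent RNA polymerase (RdRP) to reinforce it.

His forecast should start lower. An introduced RdRP improves 96 h knockdown by around 20%, and treating that gain as the amount lost gives 0.78 − 0.20 = 0.58, or 0.78/1.2 = 0.65 on a relative reading. Both miss the requirement. A subjective allowance of 5–35 points lost spans 43–73%, so the construct could pass, but only if it fades very little.

Since the verdict changes within that span and the discount is only inferred, he needs late measurements before scaling up. He should assay three independent transformants and the parent at 24, 60 and 96 h, comparing normalised transcript levels at matching times. His other constructs should be included and ranked during oil production. If none holds 70%, he should follow the best with and without a fission yeast RdRP for the full four days.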